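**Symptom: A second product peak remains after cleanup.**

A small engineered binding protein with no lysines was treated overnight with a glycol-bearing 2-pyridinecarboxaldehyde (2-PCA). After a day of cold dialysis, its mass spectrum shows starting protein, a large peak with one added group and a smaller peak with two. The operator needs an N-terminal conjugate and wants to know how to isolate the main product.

Two labels have survived dialysis on a chain with one N-terminus and no lysine. Some other site therefore holds a persistent adduct. Because terminal labels can detach, a doubly labeled molecule could become a singly labeled one with its label in the wrong place. Isolating the main peak would not resolve this.

Look for masses 18 Da above the expected dehydrated product, which can accompany off-target attachment. Then either locate the label by digestion and tandem mass spectrometry or replace the reagent.

To find a replacement, run small parallel reactions with other 2-PCAs, a triazolecarbaldehyde and an oxazoline. Use 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Compare spectra before and after 24 hours of dialysis at 4 °C, and continue dialyzing for the intended storage period. Keep the reagent that leaves the most verified terminal conjugate.

Evidence for these persistent adducts is narrow, and their attachment sites are unidentified, so do not restrict the mapping search to particular residues.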